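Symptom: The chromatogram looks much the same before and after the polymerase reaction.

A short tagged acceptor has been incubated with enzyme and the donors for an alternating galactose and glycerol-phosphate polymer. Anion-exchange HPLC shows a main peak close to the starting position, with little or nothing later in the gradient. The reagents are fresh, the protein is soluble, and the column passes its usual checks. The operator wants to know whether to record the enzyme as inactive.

Run the reaction on a 25% polyacrylamide gel before recording a negative. Each galactose moves a short chain earlier on the column, and each glycerol-phosphate moves it later. Five or more complete repeats can therefore leave the peak almost where it began. A shallower gradient may not help, and limiting the donors keeps chains in this range.

First verify that known short products resolve from the acceptor on your gel. Combine quenched sample with one volume of 2 M sucrose, and load it beside unreacted acceptor and no-enzyme, no-acceptor, wild-type and single-donor controls. Record the tag's fluorescence if possible, because the subsequent Alcian blue and silver stain can miss very small products. Call the enzyme active if it produces a ladder or smear that requires acceptor and differs from both the starting material and a single transfer.

If doubt remains, incubate overnight with a hundredfold donor excess and check by HPLC for late polymer. Alternatively, supply only the next required donor. A shifted peak then demonstrates one transfer, though not polymerization.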